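Two related proteins made from the same plasmid vector can give one strong band and one faint band, yet match in another vector. Possibly the vector's untranslated leader works badly with one coding sequence.

Likewise, a dose at which exendin-4 protects brain-injured newborn mice can leave the related drug semaglutide looking useless, probably because it lowers their blood sugar. In both cases, equal treatment puts one candidate outside its working range.

**Exercise**

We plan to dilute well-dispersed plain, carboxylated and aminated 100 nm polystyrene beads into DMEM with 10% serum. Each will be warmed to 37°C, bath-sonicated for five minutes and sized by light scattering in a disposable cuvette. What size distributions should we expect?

**Solution**

The bath, like the vector or the dose, is imposed on candidates that may tolerate it differently. We therefore cannot assume three narrow peaks, and a broad one could get a usable bead labelled unstable in serum.

Which bead to suspect comes from experience. With 50 nm beads in serum-containing RPMI, cup-horn sonication that suits the other two surfaces aggregates the aminated type, for unknown reasons. Vortexed, it starts out mostly single, even with a zeta potential near zero.

Our conditions differ, so test this. Split each dilution, vortex one half, sonicate the other, and measure immediately beside a medium blank. If only the sonicated half gains larger peaks, omit the bath. Investigate the medium, concentration and stock if both halves are poor.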